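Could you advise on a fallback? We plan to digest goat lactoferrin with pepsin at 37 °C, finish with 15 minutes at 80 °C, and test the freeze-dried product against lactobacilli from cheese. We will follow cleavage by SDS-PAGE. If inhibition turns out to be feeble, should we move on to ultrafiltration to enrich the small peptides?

First look at the temperature your sample meets before anyone tests it. Routine heating or chilling can disable the sensitive parts of a preparation while simpler checks still pass. Frozen cell vesicles called endosomes, for instance, can yield membranes that bind viruses normally but cannot fuse with them, possibly because the membranes form badly.

Your gel could likewise look right after the 80 °C step had removed activity. You would blame the protein, and filtration would not bring back what was lost.

A lactoferrin digest stopped by heat can be about twentyfold less antibacterial than one stopped at pH 8.0. Lactoferricin is heat-stable, but other components may supply the potency. For goat protein and your strains, this needs checking.

Split a fresh digest, heat half, and slowly take the remainder to a stable pH 8.0 with 1 M NaOH. Match pH and salt, and assay both unfractionated. If the heated half repeatedly needs fourfold more or above to inhibit growth, adopt the pH stop.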